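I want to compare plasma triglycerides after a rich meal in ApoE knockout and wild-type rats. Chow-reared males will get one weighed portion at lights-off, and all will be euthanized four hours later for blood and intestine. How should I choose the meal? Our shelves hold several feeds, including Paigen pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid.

You are loading animals whose removal system is impaired, so what goes in may pile up. With continued feeding, this probably explains why those pellets can kill knockouts within two weeks, apparently from fluid in the lungs, while normal rats last months. Laboratories disagree, and a long study would need chow or a milder diet checked for survival.

Your experiment, though, ends four hours after one meal. Lipid may well accumulate, but that is what you are measuring, and deaths that take days of feeding cannot remove anyone from your comparison.

The pellets will do. Fast both groups equally, take baseline blood, scale portions to body weight, and record how much is eaten.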